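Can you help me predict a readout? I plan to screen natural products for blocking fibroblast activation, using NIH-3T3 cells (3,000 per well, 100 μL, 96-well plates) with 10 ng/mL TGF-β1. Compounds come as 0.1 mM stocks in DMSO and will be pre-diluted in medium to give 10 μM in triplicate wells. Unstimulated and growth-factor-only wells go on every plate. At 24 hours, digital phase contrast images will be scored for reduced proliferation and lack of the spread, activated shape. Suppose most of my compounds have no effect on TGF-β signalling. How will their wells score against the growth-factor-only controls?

I'll start with what actually goes into each well. Going from a 0.1 mM stock to 10 μM is only a tenfold dilution, so each 100 μL contains 10 μL of DMSO. Pre-diluting in medium doesn't change that: the final concentration is still 10% DMSO. The growth-factor-only controls, as described, contain none.

Is that enough to matter? Fibroblasts usually tolerate roughly 0.1 to 0.5% DMSO, and growth commonly suffers at around 1 to 2%. After 24 hours in 10%, I would expect NIH-3T3 cells to stop dividing, retract or round up, and in many cases detach or die. Fewer cells and loss of the spread shape are exactly what the screen counts as success.

I also wonder about the natural products themselves being toxic, since that would give the same appearance. Some probably will be at 10 μM, which justifies a viability check, but that should affect a minority of compounds. The solvent affects every compound well and would overwhelm those differences. Adding a matched 10% DMSO control would reveal the problem, but it would leave almost no healthy response to measure.

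So I expect nearly all the compound wells, including those with no effect on TGF-β signalling, to score as strong apparent inhibitors against the growth-factor-only controls. They will probably look sparser and less spread than even the unstimulated wells. I would use 10 mM stocks to get 10 μM at 0.1% DMSO, match that solvent level in both sets of controls, and add a viability stain. If only the 0.1 mM stocks are available, I would either screen at 0.1 to 0.5 μM or evaporate the solvent and redissolve at a higher concentration. With DMSO low and matched, inactive, nontoxic compounds should resemble the growth-factor-only wells.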